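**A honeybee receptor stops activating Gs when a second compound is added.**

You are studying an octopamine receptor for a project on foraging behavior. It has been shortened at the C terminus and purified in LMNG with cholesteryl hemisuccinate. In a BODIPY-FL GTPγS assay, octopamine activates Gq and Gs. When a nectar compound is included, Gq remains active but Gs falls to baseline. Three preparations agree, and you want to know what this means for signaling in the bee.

**Possible causes.** The compound may steer the receptor away from Gs. Alternatively, the loss may occur only in detergent. Micelles can suppress a single response and spare the others, even when they contain cholesteryl hemisuccinate. Your three preparations and the working Gq control all share that environment, so they cannot separate these explanations.

**What to do.** Step 3 matters most.

1. Determine the temperature at which a 30-minute incubation destroys half of radioligand binding. Keep the assay well below it.
2. Run each G protein with vehicle, octopamine, the nectar compound, and the mixture. Begin with 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C, if stability permits. Confirm ligand saturation by titration.
3. Repeat the entire panel in lipid, preferably from the same batch of receptor. One usable mixture is 12% bicelles of DMPC:CHAPSO at 2.8:1. Include ligand-free bicelle wells, and compare the bicelle responses against these by Dunnett's test. Analyze the detergent wells against their own baseline.
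4. Measure IP1 for Gq and cAMP for Gs in cells, applying the compounds separately and together. Test the full-length receptor beside the shortened one, because removing a tail can alter one pathway more than another.

**Reading the outcome.** If the mixture activates Gs in bicelles, report an environment-dependent loss. If Gs remains silent in both bicelles and cells, selectivity caused by the compound is supported. If you cannot yet run these checks, name the detergent, describe what you saw, and state that the absence of a bilayer may be responsible and needs testing.

**Limits.** Rescue by lipid has little direct evidence behind it and may not occur with an insect receptor, which is why you must try it on yours. Neither outcome establishes coupling in bee neurons.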